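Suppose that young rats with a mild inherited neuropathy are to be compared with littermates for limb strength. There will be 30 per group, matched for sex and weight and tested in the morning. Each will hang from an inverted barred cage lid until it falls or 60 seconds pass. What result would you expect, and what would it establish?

Model answer: The test rewards success by any available means. Such tests invite us to credit the expected mechanism when another has done the work. When Salmonella are selected for exporting a resistance protein through their flagellar machinery, some survivors instead use an altered general secretion channel, and survival alone cannot tell them apart.

For the rats, staying aloft corresponds to survival, grip is the expected mechanism, and the many bars allow alternatives. I would expect hang time to understate any weakness, perhaps enough for the rats to be called normal.

Impaired mice can equal control times on a lid, probably by moving little, using their hind paws as hooks and winding their tails around bars. In rats this is only a suspicion, but until it is checked, even a precise null result leaves room for a large deficit. I would film the first animals and score movement, hooking and tail use. If the groups hold on differently, or most reach the cutoff, I would add three trials on a single rod above padding. The mouse diameter of 3 mm may need adjusting, so that practised controls manage it but cannot walk on it. I would record falls, hind paw lifting and travel, scoring arrival at an end post as success.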